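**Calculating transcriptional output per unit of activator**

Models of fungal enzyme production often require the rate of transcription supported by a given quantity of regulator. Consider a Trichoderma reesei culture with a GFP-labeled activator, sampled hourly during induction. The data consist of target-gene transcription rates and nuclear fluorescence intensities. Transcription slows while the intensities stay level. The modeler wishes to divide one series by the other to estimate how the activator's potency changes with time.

The denominator must represent intact activator. GFP can survive its partner's degradation and apparently remain nuclear, so loss of protein may masquerade as loss of potency, even with dark cytoplasm.

Freeze biomass at each imaging time, extract cold with protease inhibitors, and run an anti-GFP Western blot resolving the fusion from free GFP (27 kDa). Divide full-length signal by total GFP-specific signal. If this fraction remains high, fluorescence is a reasonable denominator. Otherwise, use the loading-normalized full-length band from nuclear fractions. The bias has no established size, so test each fusion.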